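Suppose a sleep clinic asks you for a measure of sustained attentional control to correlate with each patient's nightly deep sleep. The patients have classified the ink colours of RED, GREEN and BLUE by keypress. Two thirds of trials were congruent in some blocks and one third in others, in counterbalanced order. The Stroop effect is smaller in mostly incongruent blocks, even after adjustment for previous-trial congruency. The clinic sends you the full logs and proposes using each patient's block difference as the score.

Before you correlate that score with anything, ask what produces it. A word retrieves the response made at its last appearance, often several trials back, and people are faster when that response is needed again. Here such matches favour congruent trials only in the mostly congruent blocks. Previous-trial adjustment misses the older episodes, so the clinic could be relating sleep to response retrieval.

Before excluding anything, find each word's latest earlier occurrence within patient and block. Code `match` as +0.5 if the response then is the one required now, and −0.5 otherwise. Drop first appearances and trials with an error on the current trial, previous trial or last occurrence. If block position moderates the interaction, analyse first blocks separately. Now fit a multilevel model of response times with `congruency * block_type`, add `match` on the same trials, and compare the interaction and its confidence interval.

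If it vanishes, retrieval suffices, and you have no grounds for calling the score control. Any remainder could reflect either control or contingency learning. Laboratories report mixed results, so check this in these patients.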